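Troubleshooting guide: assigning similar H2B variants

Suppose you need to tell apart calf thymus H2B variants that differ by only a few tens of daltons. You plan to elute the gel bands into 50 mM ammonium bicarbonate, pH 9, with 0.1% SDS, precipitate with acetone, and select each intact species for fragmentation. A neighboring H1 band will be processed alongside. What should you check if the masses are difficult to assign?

**Look for:** Check for peaks 98 Da above expected masses and for absent H1 signal. A satellite can be mistaken for another H2B form and selected for fragmentation.

**Possible cause:** Acetone precipitation produces both symptoms in calf thymus histones dissolved in this buffer. That finding is only lightly supported, and it remains open whether protein eluted from bands behaves likewise.

**Fix:** Precipitate fresh eluate with trichloroacetic acid (TCA). Add 33 µL of 100% (w/v) TCA dropwise per 100 µL, chill on ice for 30 minutes and centrifuge at 10,000 g for 10 minutes at 4°C. Wash twice with 500 µL of ice-cold acetone (16,000 g, 5 minutes, 4°C), then air-dry. Expect roughly half or more of the protein back. TCA preserves H1 but favors it, so avoid inferring original H1-to-H2B ratios.

**Confirm:** Split an H1-containing eluate between both methods, and compare gels and intact spectra. If both show the symptoms, investigate common reagents and handling, including the wash. If neither does, acetone can stay. Otherwise, assign variants from TCA pellets.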